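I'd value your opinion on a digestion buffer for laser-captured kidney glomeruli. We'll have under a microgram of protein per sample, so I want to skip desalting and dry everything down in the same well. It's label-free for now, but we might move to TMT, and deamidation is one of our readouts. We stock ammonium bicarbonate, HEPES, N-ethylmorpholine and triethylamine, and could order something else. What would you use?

I'd use your N-ethylmorpholine, at about 20 mM and adjusted to pH 7.5 with acetic acid. It is volatile, buffers well at a pH low enough to limit artificial deamidation, and, as a tertiary amine, won't compete for TMT. Use a fresh, colorless, high-purity bottle and run a dried buffer blank first, since it evaporates more slowly than ammonium bicarbonate and residue can suppress signal.

1. Collect into low-binding wells with 5 to 10 µL of buffer containing 0.02% dodecyl maltoside, which reduces surface losses and usually elutes after the peptides.
2. Keep heating brief, for example 10 minutes at 70 °C for frozen tissue. Fixed tissue needs longer, hotter treatment, which will raise background deamidation.
3. Add 10 to 20 ng of trypsin/Lys-C and digest for 3 to 4 hours at 37 °C, tightly sealed. Overnight digestion adds deamidation.
4. Acidify with formic acid, dry with minimal heat, and redissolve in 0.1% formic acid.

For TMT, dry without acidifying, then label in fresh buffer at pH 8 to 8.5 and confirm labeling efficiency on a trial sample. You can desalt after pooling, when losses matter less.

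If you would prefer an established TMT workflow, order triethylammonium bicarbonate, though its usual pH of 8.5 promotes deamidation during digestion. Ammonium bicarbonate is fine for ordinary label-free work, but drifts alkaline and consumes TMT. HEPES is good for labeling but won't dry off, so it only suits a workflow with cleanup or a trap column. Triethylamine alone buffers at far too high a pH.

Process a standard protein alongside the glomeruli to track handling-induced deamidation. If that background approaches your biological difference, digest a subset in oxygen-18 water, where deamidation during digestion adds about 3 Da instead of 1 Da, allowing for C-terminal labeling in the search. Also check that deamidation calls aren't misassigned carbon-13 peaks, which lie only 0.019 Da away.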